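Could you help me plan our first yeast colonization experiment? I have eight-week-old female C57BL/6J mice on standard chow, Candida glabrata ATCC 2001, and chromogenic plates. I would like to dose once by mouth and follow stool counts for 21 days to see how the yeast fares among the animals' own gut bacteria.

The usual first move is antibiotic water, but that disturbs the bacteria you care about. Pilot several cages on plain water instead, giving each mouse 10⁸ cells, with separate saline controls. Plate stool and day-21 cecum undiluted, since success means only about 10³ CFU/g in the cecum. Continue if most mice plateau and finish positive while controls remain negative. Be prepared for clearance, because three-week carriage has support from just one facility, and elsewhere the yeast can disappear within days for reasons unknown. If yours does, check inoculum viability and your detection limit before reconsidering antibiotics.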